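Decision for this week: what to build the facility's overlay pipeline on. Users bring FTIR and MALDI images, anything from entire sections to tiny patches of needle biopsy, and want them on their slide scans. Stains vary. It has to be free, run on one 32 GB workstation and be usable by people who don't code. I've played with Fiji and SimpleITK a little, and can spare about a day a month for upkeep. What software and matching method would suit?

Build it on Fiji's BigWarp, with manually placed landmarks and an affine transform, and use QuPath for viewing slides. Landmarks work across stains and need little upkeep, whereas automatic matching often misplaces tiny patches.

1. Have users export a TIFF showing anatomy, such as amide I, a tissue ion or a principal component, with its pixel size.
2. Open both images in a QuPath project and pass them to BigWarp through Warpy. Pyramidal slides fit comfortably within 32 GB.
3. Place six to ten well-spread landmark pairs. Use a similarity transform for tiny patches, and thin-plate splines only for distorted or serial sections.
4. Check two or three features left out of the fit, aiming for about one chemical pixel on the same section.
5. Save the transform and transfer annotations to the original chemical data for measurements, which avoids interpolating spectra.

If whole sections arrive in large batches, add elastix with mutual information after rough alignment. Custom SimpleITK code would probably exceed your day a month.

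For patches, plain mutual information can count tissue on glass as agreement, pulling matches towards background. If you later have time to automate these, cluster both images, label background in each and use restricted mutual information, which softly penalises that pairing. It suits FTIR with H&E of the same section, but check MALDI and other stains against landmarks.

This week, have a non-coder try five real cases, including your worst biopsy, then freeze the software versions. Require an overview photograph with the measured area marked on every submission, since some patches cannot be placed without it.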